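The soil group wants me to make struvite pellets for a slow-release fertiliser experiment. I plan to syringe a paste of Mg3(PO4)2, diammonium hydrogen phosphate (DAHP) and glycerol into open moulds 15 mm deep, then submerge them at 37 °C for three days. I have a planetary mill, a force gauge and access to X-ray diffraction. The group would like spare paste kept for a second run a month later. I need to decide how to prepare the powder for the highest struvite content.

My instinct is to grind as finely as possible, but in this kind of paste that backfires. Going from 13 µm to 3.5 µm loses about nine tenths of the three-day struvite and triples the dittmarite, with no drop in residual powder. Injection force more than doubles too. Dittmarite holds one crystal water against struvite's six, and most likely reflects a lack of water during setting.

First I will sieve the Mg3(PO4)2 to 355 µm or less and dry-mill 125 g for 1 h with four 25 mm zirconia balls, aiming for a median near 13 µm. Then I will mix 6 g with 1.5 g of DAHP (median 67 µm) and 3.2 g of glycerol. I should warn the soil group to expect some dittmarite and around two fifths unreacted powder even so.

Pellets this deep may behave differently, so I want a fine version alongside. For that I will mill 125 g for 16 h in 125 mL of ethanol with 100 zirconia balls of 7–10 mm, and dry it. Both pastes will set for three days in the real moulds before I compare their diffraction patterns.

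If filling is hard work, I can use a syringe with a narrower barrel and wider outlet. I could also blend 4.5 g of coarse powder with 1.5 g of fines, which improves cohesion and cuts fresh force to about a third, at the cost of some struvite. A month's storage raises that blend's force four- to fivefold, however, so I would measure the spare paste in our own syringe at that age. Drying the powders and glycerol before mixing would be my first attempt at a remedy.

Struvite content is what the group needs. I will make the pellets from coarse powder unless the comparison at 15 mm says otherwise.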